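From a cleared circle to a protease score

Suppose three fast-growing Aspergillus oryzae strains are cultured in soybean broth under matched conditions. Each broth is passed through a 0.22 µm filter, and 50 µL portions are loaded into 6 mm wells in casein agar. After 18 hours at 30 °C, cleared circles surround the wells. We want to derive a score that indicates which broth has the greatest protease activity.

Begin with how a circle forms. Enzyme diffuses from the well and digests casein along the way. The visible boundary lies where enough protein has been broken down by the time of reading. Other things being equal, more enzyme pushes that boundary farther out.

If the circle has diameter H and its source has diameter C, their radii are H/2 and C/2. Clearing therefore reaches (H − C)/2 beyond the source.

When the source is a living, rapidly spreading colony, C increases along with H. Their difference can fall to zero despite ample secretion. That is the reason for moving colony plates to 4 °C for a week: C stops increasing while H slowly continues.

These samples, however, passed through a filter that removes hyphae and conidia. Nothing grows from the wells, and C remains 6 mm however vigorous the original strain was. The ordinary reading is appropriate, with no cold period.

1. Confirm that agar depth, composition, loading volume and incubation time match across samples.
2. At 18 hours, flood the plates with 0.4 M trichloroacetic acid to stop the assay and precipitate the remaining casein.
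3. Measure each circle in two perpendicular directions and average the values to obtain H in millimeters.
4. Calculate (H − 6)/2 for each well. A circle 20 mm across would, for example, give a width of 7 mm.
5. Average wells from the same culture, and compare strains using independent cultures as replicates. Uninoculated broth, treated identically, should give no clearing.

The derivation also shows the limits of the score. Diffusion distance is not proportional to enzyme concentration, so twice the width does not mean twice the activity. A dilution series of one filtrate will show how the score responds. Different proteases also move through agar at different rates, so confirm consequential differences in a liquid assay at the relevant pH and temperature.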